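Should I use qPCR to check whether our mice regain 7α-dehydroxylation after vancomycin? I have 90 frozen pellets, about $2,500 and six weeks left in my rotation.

I'd spend the money on targeted bile acid LC-MS, because it shows whether the function has returned. qPCR only shows that genes are present, and bai primers designed on human isolates can miss mouse producers.

1. Ask your core this week about price and turnaround. At roughly $40 to $80 a sample, you can probably afford 30 to 50 pellets.
2. Choose the same six to eight mice at baseline, the end of vancomycin, and middle and late recovery, adding a few untreated controls if you have them. Spread them across cages, since cage mates recolonize each other.
3. Submit weighed, frozen material, usually 20 to 50 mg. Request DCA, LCA, cholic and chenodeoxycholic acid, the muricholic acids and their taurine conjugates.
4. Compare DCA/(DCA + cholic acid) with each mouse's baseline. Check taurocholate too, because lost deconjugation can also keep DCA low.

Keep about $500 for extra time points around the recovery, and aim to have the first data by week four.

If your core can't deliver in time, try an outside lab. Failing that, baiCD qPCR on all 90 should fit your budget, provided the primers work on baseline pellets and you normalize to total 16S. Report that as recovery of gene carriers. Avoid total bile acid kits, which can't distinguish primary from secondary bile acids.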